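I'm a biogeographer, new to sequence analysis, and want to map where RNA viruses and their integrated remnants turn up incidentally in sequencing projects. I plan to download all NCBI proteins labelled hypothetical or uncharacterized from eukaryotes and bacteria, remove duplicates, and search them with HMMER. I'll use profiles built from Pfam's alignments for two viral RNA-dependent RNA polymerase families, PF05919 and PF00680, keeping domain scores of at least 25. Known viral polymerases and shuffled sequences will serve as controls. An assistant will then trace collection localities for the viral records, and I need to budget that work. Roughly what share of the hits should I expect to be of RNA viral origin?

The share depends on what else can score 25 bits in such a large collection. Chance matches will contribute some, and your shuffled sequences should reveal roughly how many. Real positives should be there too. PF05919 describes mitovirus polymerases, whose remnants are common in plant mitochondrial and nuclear genomes, while PF00680 covers picorna-like polymerases, which could easily arrive with an infected specimen.

What concerns me more is real but nonviral resemblance. Viral RNA polymerases share their catalytic palm fold, including conserved aspartate motifs, with reverse transcriptases. Those are encoded by retrotransposons in eukaryotes and by group II introns and retrons in bacteria. They are enormously abundant and often labelled hypothetical, so your download selects for them. A score of 25 is low enough for a partial match to that core, and even a tiny passing fraction could outnumber the viral proteins. I would suspect the broad PF00680 profile most.

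Would anything in your plan catch this? Removing duplicates leaves all the diverged copies. Known polymerases test sensitivity, and shuffling destroys the very motifs responsible, so both controls could look perfect while the list fills with retroelements.

I would therefore expect only a minority of the raw hits to be of RNA viral origin, possibly a tenth or less, with the strongest scores much more reliably viral. I am fairly confident about the contamination risk, but much less so about the fraction. Before budgeting, search the hits against all of Pfam and set aside those whose matched region fits a reverse transcriptase or another cellular family better. Then check about a hundred random survivors by BLAST against annotated proteins, and fund your assistant for the number of survivors multiplied by the fraction confirmed as viral.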